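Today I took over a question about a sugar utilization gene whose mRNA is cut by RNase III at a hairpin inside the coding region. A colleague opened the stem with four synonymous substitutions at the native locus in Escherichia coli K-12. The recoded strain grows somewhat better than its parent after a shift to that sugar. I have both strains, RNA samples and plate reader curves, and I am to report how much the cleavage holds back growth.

A quick estimate from a recoded hairpin can come out too low if the new bases open another route to decay. The case I have in mind is a synonymous edit that creates a splice acceptor downstream of a usable donor. The spliceosome then diverts transcripts into degradation, and rescue falls short even though cleavage is gone. Where that is possible, I would scan for splice signals, compare a small in-frame deletion and see whether disabling the donor restores the missing rescue.

But these strains are E. coli, which has no spliceosome. Whatever acceptor-like motif the edit may have made, nothing in the cell can use it that way. I have no reason to build donor mutants or hunt for junctions, and the ordinary comparison is the right one.

First, I will sequence the locus to confirm the four substitutions and the unchanged protein sequence.

Second, I will run a northern blot on the parent and the recoded strain, sampled under the growth conditions we care about. I want the cleavage products to disappear, and I will measure full-length RNA against a loading control. Any residual cutting would mean that I am measuring only part of the effect.

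Third, I will grow independent cultures of both strains on the same plate, with matched starting densities and the same preculture treatment. For each culture, I will take the growth rate as the slope of the natural logarithm of blank-corrected optical density against time during exponential growth.

Fourth, I will subtract the parent's mean rate from the recoded strain's mean rate and calculate a confidence interval from the replicate cultures. Dividing that difference by the recoded strain's rate expresses it as a fraction of growth lost.

Provided the blot confirms loss of cutting, I will report this as the growth cost of cleavage on that sugar.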